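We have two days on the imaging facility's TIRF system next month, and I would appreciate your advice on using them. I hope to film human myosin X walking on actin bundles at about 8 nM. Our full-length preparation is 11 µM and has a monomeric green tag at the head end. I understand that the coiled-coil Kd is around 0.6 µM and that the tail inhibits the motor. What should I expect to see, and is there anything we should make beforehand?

A quick calculation would give under 3% dimer and wrongly send you off to make a zipper fusion or activating liposomes. It describes protein that has equilibrated at 8 nM. Yours starts out about 85% dimeric and loses those dimers at a rate that neither the Kd nor a borrowed on-rate can establish. Freshly diluted full-length myosin X can give ample runs, since some molecules escape tail inhibition.

Bring the preparation you have, and carry it to the facility at 11 µM. Mount a chamber and find the bundles first. Only then dilute to 8 nM, and load without pausing. Never reuse that dilution for the next chamber. Use 1 mM ATP and 50 mM KCl at 30 °C, filming at 5–10 frames per second. Expect runs of a couple of micrometres.

Spend the first morning finding your working window, as the dimers' lifetime has not been established. Score runs per actin length per minute in successive unbleached fields, then try a deliberately aged dilution. A drop would point to dimers surviving from the stock. Collect your remaining movies inside that window.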